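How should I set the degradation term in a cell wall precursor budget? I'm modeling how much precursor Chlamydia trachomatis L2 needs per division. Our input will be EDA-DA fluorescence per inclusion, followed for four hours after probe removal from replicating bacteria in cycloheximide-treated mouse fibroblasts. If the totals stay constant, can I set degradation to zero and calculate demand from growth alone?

Your chase leaves synthesis running, and these cultures retain reusable probe. Their rings go dark within an hour of MreB inhibition, then regain label after washout with none supplied. Constant totals therefore cannot justify zero degradation.

Request inclusion totals from one-hour chases with and without 125 µM MP265, plus treated wells fixed 30 and 60 minutes after transfer to plain medium to detect relabeling. Report the drug-dependent drop as loss under inhibition. It cannot supply your normal rate either, since disrupting MreB possibly initiates breakdown. Leave degradation adjustable, and calculate demand across slow and fast turnover.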